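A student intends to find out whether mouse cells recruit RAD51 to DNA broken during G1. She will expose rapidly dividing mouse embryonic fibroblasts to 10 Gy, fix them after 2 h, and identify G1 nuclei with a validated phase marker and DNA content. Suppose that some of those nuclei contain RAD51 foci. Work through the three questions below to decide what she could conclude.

A phase marker reports where a cell was at fixation, which in a dividing culture need not be where it was at irradiation.

**1. Would the foci establish a G1 response?**

They would not. Normal human fibroblasts can divide after irradiation and yield RAD51-positive G1 daughters. In her mouse cells, this is a risk to test before accepting or dismissing the foci. A short EdU label would miss parents already past S phase.

**2. What should she add?**

She should block mitosis in a parallel culture, starting with 50 ng/mL nocodazole from 1 h before exposure until fixation, alongside vehicle and sham controls. Anaphases and telophases must disappear while S/G2 foci remain intact. Otherwise, she should try another inhibitor or live tracking.

**3. How should she read the G1 counts under a verified block?**

An unchanged count means that carry-over is negligible, and a reduced count leaves at most the remainder for G1. If the signal is gone, she should call it carry-over and keep blocking mitosis in later experiments.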